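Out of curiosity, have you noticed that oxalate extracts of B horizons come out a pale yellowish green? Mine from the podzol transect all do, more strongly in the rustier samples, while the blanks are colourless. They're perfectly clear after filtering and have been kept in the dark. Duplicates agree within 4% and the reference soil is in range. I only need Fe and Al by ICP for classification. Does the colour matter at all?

That colour is normal and won't affect your ICP results. It comes from the ferric oxalate complex, which is yellowish green, so rustier samples generally give a stronger tint and the blanks have none. Dissolved organic matter from podzol B horizons can add some yellow or brown, and the plasma destroys both. With clear extracts, good duplicates and the reference soil in range, you can go ahead.

Keep them in the dark until analysis, ideally within a few days, because light reduces the complex and can precipitate ferrous oxalate. For classification, the usual figure is Al plus half the Fe, both as percentages of dry soil, with 0.5% the common spodic threshold. Include the overlying E horizons, since the criteria also involve a comparison with them.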